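Deprived of one of its four nucleotides, an RNA polymerase should stall at the first place it needs it, leaving a product whose length reveals where copying began. Sometimes it slips through to the next stall. The longer RNA then looks like evidence for an earlier starting point that may never be used.

Antibody users can be fooled too. One antibody against the protein RUFY1 shows two bands in HeLa cells, just where its two known forms belong. The lower persists when RUFY1 is depleted, since it comes from another protein. In both cases, a coincidence of size inflates whatever the experimenter was looking for.

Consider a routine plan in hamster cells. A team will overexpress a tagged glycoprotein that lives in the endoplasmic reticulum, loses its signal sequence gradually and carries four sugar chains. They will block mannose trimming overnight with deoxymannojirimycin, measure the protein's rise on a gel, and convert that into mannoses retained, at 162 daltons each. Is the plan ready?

Once more, size is being asked to establish identity where related forms coexist, so any addition of about the right weight will be counted as the intended one. A signal sequence, the targeting segment normally snipped from a new protein, weighs roughly 2–4 kilodaltons, as much as a dozen or more mannoses. Like the overlong RNA or the second protein, an unsnipped chain could land in the predicted place and exaggerate the count.

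For this protein and drug, that is only a suspicion. However, overexpressed EDEM1 given prolonged kifunensine, another trimming inhibitor, remains slow after its N-linked sugars are removed, perhaps because snipping is delayed. The team should therefore run denatured control and treated samples with and without the sugar-removing enzyme PNGase F, confirming complete digestion. If the gap vanishes, they can attribute it to sugars. Any gap that survives must be subtracted before they estimate mannoses.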